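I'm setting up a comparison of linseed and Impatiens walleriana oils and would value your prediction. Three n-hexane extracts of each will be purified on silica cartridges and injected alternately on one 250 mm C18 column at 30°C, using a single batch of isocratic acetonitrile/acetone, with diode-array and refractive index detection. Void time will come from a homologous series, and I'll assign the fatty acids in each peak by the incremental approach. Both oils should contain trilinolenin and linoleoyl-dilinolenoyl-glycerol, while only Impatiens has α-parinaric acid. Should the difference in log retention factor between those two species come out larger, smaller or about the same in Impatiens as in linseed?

The quantity being measured is the logarithm of a selectivity factor, which reflects how replacing one linolenoyl chain with a linoleoyl chain changes partitioning between eluent and C18. Hexane extracts both species readily, and silica treats them almost identically. Losses at either step would alter peak areas without altering the retention of the surviving molecules. Parinaric acid oxidises easily, but its polar products should largely stay on the silica. Once injected at analytical loads, each triacylglycerol migrates essentially independently of the rest of the oil. Alternating injections under identical conditions spreads any drift evenly, and a void time error affects both oils alike.

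The step most open to error is assigning the peaks. Different acyl combinations can have similar retention, so a parinaroyl species in Impatiens could overlap a target peak or be mistaken for it. The expected increment is roughly 0.1 log unit, corresponding to about a 25% difference in retention factor. Peaks on such a column are only a few percent of their retention time wide, so an unresolved neighbour would shift an apex by roughly 0.01 log unit or less. A substantial change would require choosing the wrong peak altogether.

That is unlikely with these detectors and samples. The conjugated tetraene absorbs intensely, with distinctive bands near 290, 305 and 320 nm, whereas the two target species lack that chromophore. Acetone absorbs heavily over much of this region, so the long-wavelength edge may be the only usable part, but the adjacent linseed runs independently mark where both targets belong in the refractive index trace.

The difference in log retention factor should therefore be about the same in both oils, probably agreeing within a few thousandths to 0.01. Parinaric acid will add peaks and change relative abundances, while leaving the linolenic-to-linoleic increment intact.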